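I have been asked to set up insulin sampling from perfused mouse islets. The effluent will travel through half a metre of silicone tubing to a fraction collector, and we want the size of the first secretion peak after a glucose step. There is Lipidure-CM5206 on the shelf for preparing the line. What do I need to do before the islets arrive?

Most people would flush it through in ethanol. But PDMS channels treated that way can still adsorb albumin, so I cannot assume my tubing would spare insulin. Using 0.5 wt% in 1:9 (v/v) ethanol/chloroform reduces albumin binding in those channels, which makes it worth trying here. I'll briefly treat an offcut in the hood, inspect it for swelling damage and dry it fully. Dilute insulin in tubing needs its own test, so I'll pump a working-strength standard through a full coated line and book the islets once outlet matches inlet.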